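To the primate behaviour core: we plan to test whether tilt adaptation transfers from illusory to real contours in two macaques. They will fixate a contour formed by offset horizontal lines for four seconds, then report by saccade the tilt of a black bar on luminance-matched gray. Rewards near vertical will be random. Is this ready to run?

Not quite, because your stimuli differ in their surroundings as well as in the property under study. Aftereffects can shrink when the scene changes between adaptation and test, possibly because adaptation is tied to its context. Your lines vanish just as the bar arrives, so real transfer could be missed.

In people, tilt aftereffects depend partly on background similarity, and gray can hide this transfer even at equal mean luminance. In macaques that is a suspicion, so build in the check. Draw the bar over continuous lines with the inducers' orientation, width, spacing and luminance, without offsets, placed midway between the adaptor's line positions. Keep gray as a comparison, and add short orthogonal lines of equal mean luminance. Collect an unadapted baseline on each background and counterbalance the blocks. If the monkeys behave as people do, each should show its largest shift among the matching lines.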